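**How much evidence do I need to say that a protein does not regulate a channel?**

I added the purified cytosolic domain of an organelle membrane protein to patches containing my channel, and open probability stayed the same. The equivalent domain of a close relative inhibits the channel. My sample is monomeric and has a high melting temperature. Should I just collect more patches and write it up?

**Best answer:** A negative recording applies only to the construct you added, and a tail-anchored protein can lose its effect along with its anchor. Relatives are unreliable guides. Purified Bcl-2 inhibits IP3R1 without its tail, whereas Bcl-xL apparently needs it. That evidence is thin and the mechanism is unknown, so if yours is tail-anchored, test it directly.

Make the whole protein, placing any tag at the N-terminus. Check the tail by intact mass or isoelectric focusing, since clipping during expression can escape both tag detection and routine gels.

Then titrate it in an independent membrane assay. For Bcl-xL, that would be suppression of Bax-driven dye release from liposomes. Your melting curve cannot substitute for this. Anchorless Bcl-xL is more heat-stable than the complete protein, yet it can take hundreds of times as much to inhibit Bax.

Finally, record vehicle, full-length protein, your domain and the active relative at submaximal agonist. Include a threshold agonist dose to catch sensitization. If only your domain fails among the proteins, the missing segment is required in your assay.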